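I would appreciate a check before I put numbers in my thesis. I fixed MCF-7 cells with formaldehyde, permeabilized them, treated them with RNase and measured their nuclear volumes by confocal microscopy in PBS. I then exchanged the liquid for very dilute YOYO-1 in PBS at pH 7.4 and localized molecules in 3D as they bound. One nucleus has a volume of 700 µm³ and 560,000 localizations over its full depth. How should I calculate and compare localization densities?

The usual calculation divides the count by the confocal volume, and its weakness is that it assumes the nucleus stayed the same size between the two measurements. That assumption fails when fixed nuclei are switched suddenly to about pH 3.6 to make the dye flash. They can then lose roughly 40% of their volume, which is why such experiments are better acidified over hours with glucose oxidase.

Your cells went from PBS to PBS at pH 7.4, and your flashes came from dye binding. They never met acid, so the ordinary calculation is right.

1. Verify the voxel dimensions of the confocal stacks, including the axial scale, and segment every nucleus with the same rule.
2. Correct the localization data for drift, and reject poor fits using fixed quality criteria.
3. Merge signals that persist at one position over consecutive frames, so that a single binding event is counted once.
4. Align each recording with its confocal mask and count the events inside. Make sure that the count and the volume cover the same depth.
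5. Divide the count N by the volume V. If 560,000 is your count after these steps, the density is 560,000/700 = 800 localizations per µm³.
6. Repeat this for each nucleus, and summarize the values by independent culture. Compare only recordings with matching dye concentration, illumination and duration, since all three affect the count. Inspect a cell-free area as well, to see how much background you are collecting.

In the thesis, say that both measurements were made in neutral PBS, and describe the result as a localization density, since it is not an absolute DNA concentration. Use the full 700 µm³. Multiplying it by the 0.6 sometimes used for abruptly acidified nuclei would overstate your density by about two thirds. Your preparation needs no change.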